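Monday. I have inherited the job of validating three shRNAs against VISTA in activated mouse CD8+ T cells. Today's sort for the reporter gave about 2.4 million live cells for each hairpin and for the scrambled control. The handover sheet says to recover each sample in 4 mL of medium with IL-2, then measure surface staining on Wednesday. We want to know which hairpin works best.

I can only measure knockdown if the scrambled cells still display the protein. Four mL puts them at 0.6 × 10⁶/mL, and below about 3 × 10⁶/mL these cells lose surface VISTA inside a day. All four samples could look silenced. Packed tightly, the controls should stay positive through Wednesday.

My volume ceiling is 2.4 million divided by 3 million per mL, or 0.8 mL. That makes four 200 µL wells per construct in a 96-well plate. I'll count each sample separately, because a sparse culture could pass for a potent hairpin. If the medium yellows, I'll replace part of it without raising the volume, and I'll track viability.

The cutoff rests on a single lab's work, so spare untransduced blasts will go in at 0.5, 1, 2, 3 and 5 million per mL. I'll stain those and the scrambled cells today, tomorrow and Wednesday against an isotype control. I will rank the hairpins only if the scrambled sample remains clearly positive.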